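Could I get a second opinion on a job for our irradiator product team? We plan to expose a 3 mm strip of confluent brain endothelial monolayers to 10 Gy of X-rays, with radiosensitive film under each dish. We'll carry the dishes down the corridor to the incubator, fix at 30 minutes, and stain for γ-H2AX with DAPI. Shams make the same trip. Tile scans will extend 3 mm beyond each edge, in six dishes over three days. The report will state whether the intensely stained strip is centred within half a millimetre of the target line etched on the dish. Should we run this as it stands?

The readout is the centre of an intensely stained strip, so I am looking for something that could move that centre by half a millimetre. Signal should be ample, because γ-H2AX is near its peak at 30 minutes and 10 Gy gives a strong response. Foci may merge, but nobody needs to count them.

Confluent endothelial cells communicate through gap junctions and the medium, so bystander signalling could raise staining outside the field, and the corridor trip could stir released factors around. Shams wouldn't reproduce that. Still, I expect any such response to be faint beside a direct 10 Gy exposure. Spread between neighbouring cells, like scatter and penumbra, should also broaden both edges about equally and leave the midpoint in place.

Could the cells themselves move? They are attached and confluent, so sloshing won't relocate them, and migration in half an hour is tiny compared with 500 micrometres. Handling stress is covered by the shams, while DAPI will reveal bare patches that might distort an edge.

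That leaves geometry. The etched line is on the dish that carries the cells, so the reference travels with them. Scanning 3 mm past each edge should capture both boundaries and adequate background even if the beam misses the tolerance. The film gives an independent record of the field, and six dishes over three days reasonably sample setup variation for this limited claim.

I see nothing likely to shift the apparent centre by an amount that matters. Yes, run it as it stands.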